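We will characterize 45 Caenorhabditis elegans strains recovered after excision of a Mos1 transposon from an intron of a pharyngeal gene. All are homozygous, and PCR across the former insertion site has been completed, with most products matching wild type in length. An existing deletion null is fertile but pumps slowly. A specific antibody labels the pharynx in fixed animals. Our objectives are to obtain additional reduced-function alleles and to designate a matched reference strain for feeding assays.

The primary screen will be antibody staining of all 45 strains. PCR sizing overlooks small or distant lesions, and in flies a complete Minos excision can leave exons intact while protein is undetectable. That precedent is one allele, and this screen will check whether anything similar occurs in our worms. No strain will be excluded or made the reference because its band looks normal.

Each batch will include wild type and the null, which must lack pharyngeal signal. From unsaturated images, S will equal mean pharyngeal intensity minus same-image background. We will report (S_line − S_null)/(S_control − S_null), with a threshold based on variation among wild-type animals.

Reproducibly low strains will be crossed to the null, and their progeny compared with matching heterozygotes for staining and pumping. Noncomplementing strains will be tested for cDNA rescue and sequenced across the entire gene, introns included, against the parent and a precise excision. Confirmed alleles will be retained even if their sequence appears harmless, although no particular change will be presumed causal. The reference strain must both stain and pump normally.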